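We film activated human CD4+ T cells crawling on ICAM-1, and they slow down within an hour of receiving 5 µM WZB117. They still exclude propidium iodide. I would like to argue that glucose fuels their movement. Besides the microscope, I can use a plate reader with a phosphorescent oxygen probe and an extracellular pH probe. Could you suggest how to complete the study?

First find out which energy supply you have disturbed. Living T cells can lose respiration at 1 µM WZB117, long before glycolysis is fully inhibited near 100 µM, so slower crawling has two possible explanations. The evidence is sparse and inconsistent, which makes your own measurement essential.

1. Prepare parallel oxygen and pH plates in glutamine medium lacking glucose, and read starting rates.
2. Apply vehicle or 1, 5, 12.5, 25, 50 and 100 µM drug to separate wells for about 25 minutes.
3. Express oxygen consumption as a fraction of its starting rate, then divide by the vehicle fraction. A deficit here is independent of glucose entry.
4. Supply 1 g/L glucose and calculate inhibition as 1 − (treated increase in acidification/vehicle increase). Confirm that 4.5 g/L 2-deoxyglucose reverses the increase.
5. Look for strong inhibition with unchanged respiration and viability across donors, then verify it in imaging medium.

Expect that window to be missing. You should then film cells during glucose washout and replacement, and test whether a respiratory inhibitor, matched to the oxygen deficit, also slows them.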